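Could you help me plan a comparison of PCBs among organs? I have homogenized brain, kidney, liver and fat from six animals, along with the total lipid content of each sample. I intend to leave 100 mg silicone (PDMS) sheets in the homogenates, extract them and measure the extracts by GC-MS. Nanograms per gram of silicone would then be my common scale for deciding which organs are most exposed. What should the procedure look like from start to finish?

Build the procedure around weighing every sheet before and after exposure. Silicone absorbs a little lipid, and the PCBs in that lipid end up in your extract. Simply dividing by sheet mass therefore reads high.

Your lipid percentages cannot predict this error. Expect sheets to gain roughly 0.3% in brain but 0.6% in kidney, although kidney is leaner. Organs can differ twofold or more, so a shared factor also falls short.

1. Clean the sheets with solvent, dry them and record each mass, m, on a microbalance. You may be looking for a gain of only 0.3 mg.
2. Prepare replicates, procedural blanks and at least two thicknesses between 125 and 350 µm. Provide enough tissue that the silicone removes less than 5% of the PCBs.
3. Equilibrate at 4 °C. Oily fat needs two to three days without mixing. Lean homogenates need seven to nine days, with the sheets moved to a fresh spot eight to ten times daily.
4. Wipe each sheet, rinse it briefly with water, dry it and reweigh it before extraction. Calculate f = (final mass − m) / m.
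5. Extract the sheet and subtract the blank to obtain the analyte amount, A.
6. Calculate the polymer concentration as C = A / [m(1 + Kf)], using that sheet's own f. K is the congener's lipid/PDMS partition coefficient, with 23 as a rough fallback. The equilibrium concentration in lipid is K × C.
7. Confirm equilibrium by checking that both thicknesses give the same C. Then compare organs within each animal, with and without correction.

Making the correction matters most where gains are large: a little over 1%, plausible in liver or fat, inflates the result by about a quarter. The brain–kidney pattern rests on limited marine mammal evidence, and weight is only a proxy for lipid, so check your own gains against the scatter in your blanks and replicates.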